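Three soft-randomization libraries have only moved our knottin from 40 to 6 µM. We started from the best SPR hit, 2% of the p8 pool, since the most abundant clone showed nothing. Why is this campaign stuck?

My best bet is that the parent has little room to improve. Soft randomization mostly samples close relatives, so three libraries have probably explored the same local optimum. The abundant clone may be a better parent, since p8 avidity can enrich binding too weak for ELISA or SPR, and starting affinity needn't predict final affinity.

It could still be a fast grower, so check that it enriched early and that its recovery depends on target. If titrating its phage gives a usable signal, compete with your 6 µM peptide. Inhibition suggests an overlapping site. Then substitute each non-cysteine position individually with NNK, pan twice and sequence to see which matter. Keeping its binding loops fixed, fully randomize the untouched loops in separate p8 libraries. Test about ten improved clones on p3, and mature those above twice background there.

Your current selection may also be failing to reward affinity, since p8 avidity hides improvements. If your lead is detectable on p3, move to p3 and solution capture, lowering the target from about 1 µM to 10 nM over four rounds as recovery allows. Also confirm that the SPR signal is specific and comes from a single disulfide isomer, because misfolding understates affinity.

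The same residues returning in every library suggest a ceiling, whereas little convergence suggests weak selection. Find your lead's contacts by alanine scan, fix them and fully randomize a neighboring loop, varying its length. In parallel, mature three to five unrelated families. If nothing gets below 1 µM, return to a naive library with different loops or another scaffold.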